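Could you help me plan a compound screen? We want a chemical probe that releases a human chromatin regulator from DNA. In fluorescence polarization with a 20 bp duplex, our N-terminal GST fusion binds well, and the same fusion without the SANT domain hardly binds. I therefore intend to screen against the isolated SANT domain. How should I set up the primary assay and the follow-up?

First confirm that disabling SANT would release the protein, because the whole screen rests on that. GST could be blocking another DNA contact that becomes important only after SANT is deleted. Having GST on both constructs does not control for this, and you could find excellent SANT ligands that leave the native protein bound.

Cut GST off both proteins and purify away free GST, protease and remaining fusion. If you cannot, build the pair with the tag at the opposite end. Measure the old and new pairs on 20, 40 and 60 bp duplexes at about 1 nM, keeping buffer and GC content constant. At each length, divide the deletion's KD by the full-length KD, and see whether that ratio changes beyond replicate error without GST. Check oligomeric state too, particularly as GST dimerizes.

If binding is lost throughout, screen SANT as planned. If the untagged deletion still binds well, screen for displacement of untagged full-length protein instead. Either way, confirm hits with that protein on long DNA, which allows contacts that your present probe may miss.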